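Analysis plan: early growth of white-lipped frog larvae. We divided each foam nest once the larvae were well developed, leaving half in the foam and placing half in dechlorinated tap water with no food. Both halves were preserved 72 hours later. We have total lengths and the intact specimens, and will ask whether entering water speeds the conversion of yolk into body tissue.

Three days in water gave these larvae time to eat. Even clean-looking water can offer enough microbes and debris to fill guts and yield feces within two days, while nest siblings stay packed with yolk. Before interpreting length, we will examine both groups from below under a dissecting microscope, scoring yolk, foreign gut contents and feces separately. How much growth such meals support is unknown. If foreign material is present, we will therefore report greater growth in water, should we find it, with yolk use and incidental feeding both named as possible causes.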